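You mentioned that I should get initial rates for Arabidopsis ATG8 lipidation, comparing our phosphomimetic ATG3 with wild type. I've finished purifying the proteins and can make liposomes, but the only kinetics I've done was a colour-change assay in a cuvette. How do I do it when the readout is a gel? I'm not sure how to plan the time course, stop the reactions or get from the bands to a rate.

Treat each gel lane as one cuvette reading: start one reaction, stop samples at known times and plot product against time. Try 5 µM ATG8 with its C-terminal glycine exposed, 0.5 µM ATG7, 0.5 µM ATG3 and 1 mM lipid containing 30 to 50% DOPE. Use 50 mM HEPES, pH 7.5, 100 mM NaCl, 2 mM MgCl2 and 0.5 mM DTT at 25 °C.

Prewarm 120 µl, take a zero sample and start with 1 mM ATP. For a pilot, remove 10 µl at 1, 2, 5, 10, 20, 40 and 60 minutes into waiting tubes of reducing SDS sample buffer, which stops the reaction, then heat them.

Run a 15% gel containing 6 M urea, stain with Coomassie and measure unsaturated, background-subtracted bands in Fiji. ATG8-PE runs faster. Include controls without ATP, without liposomes and without ATG3. The last two check for soluble adenylated ATG8, made by ATG7, which can mimic product with LC3B and might with your protein. If they show an appreciable band at the product position, stop samples with 10 mM N-ethylmaleimide on ice instead, then pellet or float the liposomes. Run equal proportions of each fraction, counting only the membrane-bound fast band as lipidated.

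Divide the lipidated band by the sum of all ATG8 bands for that sample and multiply by the starting concentration. Repeat with five points below about 20% conversion and fit a line, whose slope is your initial rate. For example, 10% of 5 µM in five minutes is 0.1 µM per minute.

Compare both proteins side by side on the same liposomes, in three independent runs. Check that halving ATG3 roughly halves the rate. If it doesn't, lower ATG3 until it does, or ATG7 could be limiting and hide a difference.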